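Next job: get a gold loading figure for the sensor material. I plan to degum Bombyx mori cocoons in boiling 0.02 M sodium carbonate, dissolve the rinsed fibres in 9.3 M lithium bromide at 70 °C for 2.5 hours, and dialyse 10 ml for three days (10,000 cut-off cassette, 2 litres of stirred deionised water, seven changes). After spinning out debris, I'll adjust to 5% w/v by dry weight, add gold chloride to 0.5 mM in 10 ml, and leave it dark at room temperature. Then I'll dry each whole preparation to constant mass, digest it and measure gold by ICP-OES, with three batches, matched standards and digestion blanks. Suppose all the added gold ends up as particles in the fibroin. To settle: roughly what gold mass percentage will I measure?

I'll start with the gold. Ten millilitres at 0.5 mM contains 5 µmol, which at 197 g/mol is 0.985 mg. The same volume of 5% fibroin contains 500 mg of solids. Sericin removed by degumming, peptides lost in dialysis and debris spun out all leave before the concentration is set and the gold is added, so they affect only the yield.

Could lithium bromide stay behind and inflate the dry mass? Roughly 7 to 8 g enters the cassette, so it deserves a check. Even allowing for swelling, each change dilutes it roughly a hundredfold at equilibrium, and these small ions cross the membrane readily. Seven changes over three days should leave traces, whereas shifting the result by 5% would take about 25 mg. Any residue would also count towards the dry weight used to set 5%, so the denominator would still be 500 mg.

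After the gold goes in, nothing is washed or decanted. Particles that settle or become trapped in a gel remain in the whole preparation, and gold does not evaporate during drying. Counterions add under a milligram. The remaining place to lose gold is the digest, because nitric acid alone would leave the metal undissolved. Digesting with aqua regia, rinsing the vessel with it and keeping hydrochloric acid in the dilutions takes care of that.

I therefore expect 0.985 mg in about 501 mg, so you should measure about 0.20% gold by dry mass, or 2 mg per gram.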